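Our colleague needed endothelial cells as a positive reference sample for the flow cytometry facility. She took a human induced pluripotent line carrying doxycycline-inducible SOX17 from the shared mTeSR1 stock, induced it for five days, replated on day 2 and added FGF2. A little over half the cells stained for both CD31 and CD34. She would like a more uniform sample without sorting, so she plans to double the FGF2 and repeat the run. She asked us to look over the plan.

Doubling FGF2 is unlikely to help, because its benefit levels off around 25 ng/mL. The more promising change comes before induction. Her cells grew in mTeSR1, which contains albumin, and the maintenance medium affects how completely SOX17 and FGF2 convert a culture. Several passages in albumin-free E8 can lift purity from around six cells in ten to around nine in ten. The cause is unknown, since the media differ in more than albumin.

We recommend that she repeat the run as follows.

1. Thaw the cells with overnight Y-27632, letting them recover in mTeSR1 if needed.
2. Move them to E8 for several passages before banking or inducing. Three is a sensible start, although no minimum is established. Keep a parallel culture in mTeSR1.
3. On day 0, change both cultures to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Continue induction for at least four to five days.
4. On day 2, dissociate and replate at lower density, which strongly improves conversion.
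5. Supply 25–50 ng/mL FGF2 from day 2 until harvest. VEGF and EGF are poor substitutes.
6. Stain for CD31 together with CD34, and for VE-cadherin, on days 5–8. Include wells without doxycycline and wells without FGF2. CD31 is essential because the other two markers can appear in incompletely converted cells.
7. Compare the two cultures on matching days, then choose the medium and harvest day with the best purity.

The parallel culture matters because the evidence for E8 rests on a single embryonic line, and her induced line may gain less. Some lines also convert fairly well by day 8 without adaptation. Finally, she should prepare the reference sample at harvest, since CD34 fades as the cells mature even though CD31 and VE-cadherin persist.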